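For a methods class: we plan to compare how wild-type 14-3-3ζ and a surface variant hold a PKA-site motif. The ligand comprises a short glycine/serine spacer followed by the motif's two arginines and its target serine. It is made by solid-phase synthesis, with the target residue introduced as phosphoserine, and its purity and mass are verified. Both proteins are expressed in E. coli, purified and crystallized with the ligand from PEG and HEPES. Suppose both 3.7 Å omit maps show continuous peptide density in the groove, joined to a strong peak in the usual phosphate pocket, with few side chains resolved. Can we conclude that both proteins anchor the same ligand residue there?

At 3.7 Å, with few side chains visible, I can't read the peptide's register from its density. The assignment has to come from chemistry, so I need to know what could produce that strong peak.

The glycine/serine spacer is the first candidate, since a phosphorylated spacer serine could occupy the pocket and look much like the intended residue. But this ligand is synthetic, with phosphoserine installed at one defined position and its purity and mass verified. No kinase treatment is involved, and purified 14-3-3 in PEG and HEPES has no means of adding or moving a phosphate. The spacer serines could make contacts, but their hydroxyls would neither give that peak nor compete well for a pocket built to bind a dianion.

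HEPES has a sulfonate that could sit in a basic pocket and resemble phosphate at this resolution. However, the peak is joined to continuous peptide density in both omit maps. A buffer explanation would require the peptide to fill the groove while its own phosphate was displaced from the site that supplies much of its binding energy, with the buffer close enough to appear attached. That is a strained reading. The peptide's terminal carboxylate, if free, is similarly a poor competitor against a phosphoserine on the same molecule, and would scatter less strongly.

Could the density belong to something carried over from E. coli? A bacterial ligand surviving purification and outcompeting the added phosphopeptide at high occupancy is unlikely. Model bias is addressed by the omit maps. The surface variant might alter affinity or the path of the flanking residues, but it cannot give the ligand a second phosphate to bind by.

With only one phosphorylated residue available, the risk of misidentifying the anchor is small. I would conclude that both proteins hold the target phosphoserine in the usual pocket and proceed as planned, recognizing that these maps don't establish identical side-chain contacts.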